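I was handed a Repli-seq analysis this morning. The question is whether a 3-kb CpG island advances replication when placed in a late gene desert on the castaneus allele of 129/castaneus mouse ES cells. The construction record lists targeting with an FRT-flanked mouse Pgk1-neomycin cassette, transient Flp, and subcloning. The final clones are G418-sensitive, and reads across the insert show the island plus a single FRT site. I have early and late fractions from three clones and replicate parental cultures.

My first thought is to ask what else was sitting in that desert when the cells were labeled. Mouse PGK left in a late domain can bring replication forward on its own, probably by driving transcriptional elongation, and that could pass for an effect of the island. If the marker had to stay, I would want human PGK on a short, terminated transcript, a cassette-only line at the same site, and nascent RNA data to check for readthrough.

But these clones went through Flp. One FRT site remains and drug resistance is gone, so there is no marker promoter to worry about. I can analyze the libraries as they are.

First, I will assign reads to the 129 or castaneus allele using strain variants, and normalize the fractions for sequencing depth.

Second, I will count reads in 50-kb bins and calculate log2(early/late) for each allele in every sample, dropping bins with too few informative reads.

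Third, I will calculate the advance as (castaneus minus 129 in the clone) minus (castaneus minus 129 in the parent). The two chromosomes may have differed all along, and I do not want to credit that to the island. A positive value means earlier replication.

Fourth, I will test each bin using the biological replicates, average across the domain, and check that the three clones agree.

Fifth, I will judge the result against replicate variation. A consistent advance means that the insertion makes this site replicate earlier. A flat result needs more care, because two fractions can hide a small change in a very late region. If the project depends on that negative, I will request multi-fraction Repli-seq.

Nothing here calls for retargeting with another promoter. I will note in the methods that the marker was removed before profiling, and start the alignments.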